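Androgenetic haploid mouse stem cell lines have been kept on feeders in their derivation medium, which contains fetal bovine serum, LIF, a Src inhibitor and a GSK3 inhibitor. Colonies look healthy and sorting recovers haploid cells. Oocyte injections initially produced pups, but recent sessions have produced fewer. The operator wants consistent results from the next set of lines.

**Likely cause:** Prolonged culture in serum medium erodes paternal H19 and IG-DMR methylation despite the inhibitors. Confirm this by bisulfite sequencing of early and late stocks.

**Remedy:** Replace depleted lines. Plate new blastocysts on feeders in 15% serum, then transfer them permanently to serum-free N2B27 after one or two passages. Both media need 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF. Do not skip the serum stage, or the outgrowths will fail when split. Recheck both regions periodically, since this remedy rests on few lines.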